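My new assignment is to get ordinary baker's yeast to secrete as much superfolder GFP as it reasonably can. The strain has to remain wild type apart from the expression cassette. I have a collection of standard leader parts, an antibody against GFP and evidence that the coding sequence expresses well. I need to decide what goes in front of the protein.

I'll use the Ost1 signal peptide alone, keeping its cleavage site. Adding the α-factor pro region is tempting because it hastens export from the endoplasmic reticulum. However, it chiefly helps this GFP by rescuing posttranslational import, and Ost1 imports cotranslationally. That combination does well in Pichia pastoris, but in my host I should expect lower yield and more GFP sent to the vacuole by Vps10.

Experience elsewhere is uneven, so I'll verify this by blotting cells and medium. For any different protein, I'd assess amount and cleavage with Ost1, the combination and the full α-factor leader.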